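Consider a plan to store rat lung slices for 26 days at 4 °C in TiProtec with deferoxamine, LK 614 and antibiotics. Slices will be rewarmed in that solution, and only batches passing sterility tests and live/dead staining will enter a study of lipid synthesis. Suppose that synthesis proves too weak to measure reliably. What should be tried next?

Contamination comes to mind after so long, but the sterility tests screen it out.

The other entry test establishes only that cells are still whole, although the study needs them to be productive. Whenever admission is easier than the eventual task, some admitted samples will be unfit. Drug-treated Leishmania parasites, for instance, can exclude a death stain and yet fail to multiply again.

Lipid synthesis is the harder task here. Trusting the stain would clear the storage solution of blame and send the investigator off to adjust a sound assay.

The next thing to try is leaving out both iron chelators. This is the right choice for human lung slices stored three to four weeks, where it gives two to five times the metabolic activity, a benefit invisible to live/dead staining. Chelators may remove iron needed for recovery, but that is unproven, as is the effect in rats. Store matched punches both ways for 26 days and rewarm for three hours. Compare Alamar Blue activity with fresh values, then confirm that the better formulation supports lipid synthesis.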